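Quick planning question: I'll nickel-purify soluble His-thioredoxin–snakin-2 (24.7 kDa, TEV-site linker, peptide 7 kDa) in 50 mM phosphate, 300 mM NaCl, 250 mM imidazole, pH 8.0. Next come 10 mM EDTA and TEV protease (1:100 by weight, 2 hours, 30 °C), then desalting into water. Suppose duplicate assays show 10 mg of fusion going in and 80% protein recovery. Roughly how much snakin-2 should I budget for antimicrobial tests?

TEV cuts once in the linker, releasing one 7 kDa peptide from each 24.7 kDa fusion, so snakin-2 makes up about 28% of the mass. Desalting removes imidazole, salts and EDTA but keeps the carrier with the peptide. Your 80% recovery therefore means about 8 mg of mixed protein, to which the 0.1 mg of TEV contributes very little.

I did wonder whether the protease would work well straight in the nickel eluate. TEV is a cysteine protease, so EDTA doesn't inhibit it, and it helpfully ties up leached nickel. The pH and temperature suit it, although the salt and imidazole may slow it somewhat. At 1:100, each enzyme molecule needs to make roughly a hundred cuts in two hours, or about one a minute, which is within its capacity for an accessible linker. I would expect most of the fusion to be cut, and the usual gel of the digest will show whether it needs longer.

The arithmetic is then 10 mg × 7/24.7 = 2.8 mg of peptide, and 80% of that is about 2.3 mg, assuming complete cleavage and similar recovery of both fragments.

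I would budget roughly 2 mg of snakin-2, or about 0.3 µmol, within the 8 mg of total protein. That is enough for around 3 mL of a 100 µM stock.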